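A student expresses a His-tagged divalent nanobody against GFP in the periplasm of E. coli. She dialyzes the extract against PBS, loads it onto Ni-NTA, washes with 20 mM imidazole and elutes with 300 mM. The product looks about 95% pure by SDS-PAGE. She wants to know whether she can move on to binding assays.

**When can a clean gel hide a colored contaminant?**
Proteins secreted by methanol-induced Pichia can carry a tightly bound yellow pigment that survives salt and imidazole. It calls for washing the immobilized protein with 20 column volumes of 1% LDAO detergent, then 30 without detergent.

**Does that apply to her sample?**
No. Her nanobody came from E. coli, so it never met the Pichia culture that supplies the pigment.

**What should she do next?**
She should exchange the eluate into assay buffer, measure its concentration and test binding. Her ordinary wash was appropriate.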